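A strong band of the structural protein Gag, pelleted from culture fluid, looks like proof of non-infectious virus-like particles. Microscopy may nevertheless show none. Aggregated protein on membrane fragments probably sediments as well, and is mistaken for assembled material.

A bright DNase I stain can likewise overstate unpolymerized actin, because filament ends and mitochondria take up the probe. In a neuron's growing tip, this probably hides some of the edge's enrichment over the centre. Neither signal belongs exclusively to the thing being reported.

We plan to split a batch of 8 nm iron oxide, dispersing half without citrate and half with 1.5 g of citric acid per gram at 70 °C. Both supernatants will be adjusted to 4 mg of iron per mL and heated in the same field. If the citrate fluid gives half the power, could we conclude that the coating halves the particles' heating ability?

The samples are matched on an overall amount, which guarantees equal active material only if nothing else is counted. Iron content is our band or stain, and etched iron is our membrane debris or mitochondria. Warm citric acid often converts about half the iron into complexes and ultrasmall particles that assays detect but that hardly warm the fluid. That alone could explain the gap, with the surviving cores heating as well as ever. Before blaming the coating, compare the fluids per gram of magnetic oxide.

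1. Record moment up to 5 T for a known volume of each, frozen at 250 K.
2. Remove the diamagnetic background and take the high-field fit's intercept at zero field.
3. Resize the cores by electron microscopy. Divide the intercept by volume and by their specific magnetization, about 50 A·m²/kg for 7–8 nm, to get concentration c.
4. Check 0.70c against total iron, expecting agreement for the citrate-free half.
5. Divide each power by c × heated volume, and interpret only the difference that remains.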